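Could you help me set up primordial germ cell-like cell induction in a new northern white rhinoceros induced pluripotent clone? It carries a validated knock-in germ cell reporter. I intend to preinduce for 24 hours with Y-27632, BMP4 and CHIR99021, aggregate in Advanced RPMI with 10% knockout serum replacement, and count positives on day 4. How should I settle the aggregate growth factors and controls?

The common fear with a new clone is an unfaithful reporter, but yours is a validated knock-in. What catches my eye is that one of the factors you would normally vary is already given to every cell at the outset.

When a need has been met by another route, supplying or withholding the usual source says little about its importance. Mosquito larvae reared with a large dose of bacteria can develop normally even if those bacteria lack a useful metabolic pathway, probably because the inoculum comes loaded with finished nutrients.

Your cells may similarly enter the aggregate with their need for BMP already met, although that mechanism is unproven. Wells without BMP4 could then be strongly positive, and you might dismiss the signal as background or decide that BMP is irrelevant. There is also a peculiarity that the mosquitoes wouldn't lead you to expect: once cells have had BMP4 and a WNT agonist, additional BMP4 can inhibit induction. So far this rests on one line.

Enter BMP4-free aggregates as a serious contender, and never as your negative control. Keep SCF at 100 ng/ml, EGF at 50 ng/ml, LIF at 10 ng/ml and the small molecules constant, and test BMP4 at 0, 12.5, 50 and 200 ng/ml with equal replication. Use undifferentiated and reporter-free cells as negatives. If zero wins on percentage and yield, adopt it, keeping BMP4 in the preinduction.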